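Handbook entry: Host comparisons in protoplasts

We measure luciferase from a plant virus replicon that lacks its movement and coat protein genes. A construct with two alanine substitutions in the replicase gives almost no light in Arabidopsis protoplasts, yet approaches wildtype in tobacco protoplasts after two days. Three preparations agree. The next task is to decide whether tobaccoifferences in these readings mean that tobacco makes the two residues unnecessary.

Luciferase reports whichever genome multiplies, including one that has mutated back to wildtype. Such genomes can take over inside tobacco protoplasts in every preparation, disguising a defect common to both plants.

1. Keep input transcript and extract RNA at each reading, so that you can follow change over time.
2. Digest template DNA, amplify the mutated region by RT-PCR, and sequence the input and all luminous samples. A reaction lacking reverse transcriptase checks for DNA carryover.
3. At each substituted base, divide the wildtype peak height by the total of the peak heights, because consensus calls conceal mixtures. Shares under about 10 to 20 percent can escape detection.
4. Verify that RNA levels clearly exceed a polymerase-dead control. If they do not, residual inoculum may dominate, so sequence the negative strand.
5. Treat a growing wildtype share as evidence that tobacco also penalizes the substitutions. Repeat from a fresh, verified clone, since contamination mimics reversion.
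6. Call the residues unnecessary only if the entire replicon stays unchanged and early kinetics match wildtype, because compensatory mutations can also restore light.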